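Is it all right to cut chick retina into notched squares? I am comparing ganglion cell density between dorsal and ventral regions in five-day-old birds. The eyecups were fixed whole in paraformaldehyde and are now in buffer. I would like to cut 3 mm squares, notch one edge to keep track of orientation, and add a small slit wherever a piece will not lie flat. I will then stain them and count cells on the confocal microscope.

Yes, go ahead. Corners and notches matter in living chick retina, where they tend to trigger spreading depression, a wave of depolarisation that suppresses light responses. That is why pieces for recording are rounded. Your eyecups were fixed before you cut these pieces, so the tissue cannot generate such a wave, and rounding would gain you nothing. Cut the squares, notch them consistently, and slit them where needed. Then stain and mount them ganglion-cell-side up, and count in flat fields away from the cut edges, sampling matching locations in each bird.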